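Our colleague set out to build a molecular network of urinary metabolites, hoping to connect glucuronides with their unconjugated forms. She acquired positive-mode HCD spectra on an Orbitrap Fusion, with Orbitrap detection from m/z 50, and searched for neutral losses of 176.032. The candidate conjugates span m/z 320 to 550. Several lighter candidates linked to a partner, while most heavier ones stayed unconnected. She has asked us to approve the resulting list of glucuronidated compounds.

The list should wait, because the acquisition may have hidden the fragments that the search requires. A conjugate at m/z 465 reveals its glucuronide loss through a fragment at 289. On a Fusion, HCD ions above approximately five times the first mass can be detected poorly, and her start of 50 puts that boundary near 250. The familiar fifteenfold allowance is too generous here. Missing links therefore do not establish missing conjugation.

This behavior has not appeared in every laboratory, so she should verify it locally. She should acquire light, intermediate and heavy glucuronide standards with first masses of 50, 70, 85 and 100, keeping collision energy and ion filling constant. If the absolute intensities of large fragments and surviving precursors climb with the start, the scan range was responsible.

In that case, she should reacquire pooled urine starting near 85, which reaches roughly 425 and covers her heaviest expected aglycone ion at about 374. A separate injection from 50 can serve precursors under 250. The network and list should then be rebuilt.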